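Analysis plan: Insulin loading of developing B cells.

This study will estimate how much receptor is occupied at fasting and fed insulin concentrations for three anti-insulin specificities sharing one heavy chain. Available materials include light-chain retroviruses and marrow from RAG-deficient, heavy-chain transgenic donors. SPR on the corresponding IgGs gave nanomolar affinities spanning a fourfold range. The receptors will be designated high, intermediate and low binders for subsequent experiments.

Designations will come from transduced B cells, because inserting SPR values into C/(C + KD) can misorder receptors, even for monomeric antigen at equal receptor density. Within a common surface immunoglobulin gate, we will titrate insulin to saturation using identically timed washes. The primary outcome will be background-corrected binding at physiological concentrations, divided by corrected binding at saturation. Exponential decay after adding excess unlabeled competitor will supply a supporting half-life, 0.693/koff. Since disagreement between formats is thinly documented, we will assume no direction for it. Wherever the rankings conflict, the cellular measurements will govern.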